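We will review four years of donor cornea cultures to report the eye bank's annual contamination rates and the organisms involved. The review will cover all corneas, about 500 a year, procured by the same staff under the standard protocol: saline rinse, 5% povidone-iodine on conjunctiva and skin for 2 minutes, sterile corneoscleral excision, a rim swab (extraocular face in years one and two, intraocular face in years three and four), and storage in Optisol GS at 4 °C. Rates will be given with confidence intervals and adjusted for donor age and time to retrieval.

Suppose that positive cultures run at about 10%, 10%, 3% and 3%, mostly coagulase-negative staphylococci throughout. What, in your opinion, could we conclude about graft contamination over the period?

The obvious reading is that contamination fell by about two-thirds after year two. With roughly 1,000 corneas in each period, a drop from 10% to 3% is far beyond chance.

However, the drop coincides exactly with the change in swab site. The extraocular face carries conjunctival flora, some of which survive povidone-iodine, whereas the intraocular face is normally sterile until excision. Swabbing the inside should therefore yield fewer positives from equally contaminated tissue, and could readily explain the whole fall. Coagulase-negative staphylococci would predominate either way. Adjusting for donor age and retrieval time cannot help, because no year includes both methods.

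The data therefore cannot show that the grafts became cleaner. Report two separate series: about 10% positivity on the extraocular face in years one and two, and about 3% on the intraocular face in years three and four, each stable and mostly staphylococcal. To compare the periods, swab both faces of a few hundred new rims. An outer-face rate still near 10% would point to sampling as the explanation.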